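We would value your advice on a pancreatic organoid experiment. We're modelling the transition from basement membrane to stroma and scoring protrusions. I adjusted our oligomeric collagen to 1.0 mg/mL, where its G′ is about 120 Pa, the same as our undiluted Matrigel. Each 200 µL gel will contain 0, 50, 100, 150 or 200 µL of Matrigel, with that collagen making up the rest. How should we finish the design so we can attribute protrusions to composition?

Your priority is to measure the three mixed gels, because two will probably be softer than either stock. Expect G′ to stay near 120 Pa with 50 µL of Matrigel and to drop with 100 or 150 µL. Both networks become more dilute on mixing, and a twofold collagen dilution costs roughly four- to eightfold in modulus. Diluted Matrigel is unlikely to cover that deficit and may itself impair fibril connectivity.

1. Record the final collagen concentrations, which are 0.75, 0.50 and 0.25 mg/mL in your blends.

2. Work out the stiffness expected from dilution alone, using G′(f) = 120(1−f)^a + 120f^b in pascals, with f as the Matrigel fraction. Get a and b from log-log fits to separate collagen and Matrigel dilution series. Until then, set both to two, which gives 60 Pa for the equal mixture. Treat this as a rough, unvalidated guide, since it also predicts a drop at 25% that you may not find.

3. Run three or more replicates of every gel from a single Matrigel lot. Allow 30 minutes at 37 °C for polymerisation on the rheometer, then record G′ at 1 Hz and 1% strain. A value over the calculated curve points towards reinforcement, and one under it points towards interference.

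4. Image the blends by confocal reflection, together with controls in which buffer replaces Matrigel. Look for shorter fibrils and lost branches. Matrigel alone will show no fibrils.

5. Regard protrusion scores from any softened gel as confounded, since its ligands, mechanics and connectivity all differ. For a cleaner comparison, start from concentrated collagen and keep it at a final 1.0 mg/mL. Repeat the rheometry on that series, which could stiffen as Matrigel increases.

Support for this pattern is limited, and the shares due to dilution and interference are unsettled. Steps 3 and 4 will show how your own collagen and Matrigel behave.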